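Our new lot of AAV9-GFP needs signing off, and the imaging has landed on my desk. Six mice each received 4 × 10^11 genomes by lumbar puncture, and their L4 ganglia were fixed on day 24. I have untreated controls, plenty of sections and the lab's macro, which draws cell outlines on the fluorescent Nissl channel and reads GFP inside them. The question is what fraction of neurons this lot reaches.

What would the macro never see? It cannot outline a neuron without Nissl signal, and heavily expressing neurons can lose exactly that. Success with our old lot does not settle the matter for this one.

I will run it blinded, keeping nucleated profiles, to get N neurons, of which P exceed a GFP cutoff set on identically processed controls. The essential extra job is inspecting unsaturated GFP images outside those outlines. Cells above the same cutoff, with neuronal dimensions, shape and a clear nucleus, make up A. Uncertain profiles go in their own column. My sheet will show both 100 × P/N and 100 × (P + A)/(N + A) per animal. That adjustment rests on reasoning alone, so I will cross-check with another neuronal marker.

Neither number reveals dead neurons. I therefore need blind hematoxylin and eosin scores for mononuclear cells and satellite cell nodules, plus neuron counts and sizes against controls. Any lesions go on the sign-off, with transduction stated among survivors. If A is negligible and the tissue is healthy, the macro will do for these conditions.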